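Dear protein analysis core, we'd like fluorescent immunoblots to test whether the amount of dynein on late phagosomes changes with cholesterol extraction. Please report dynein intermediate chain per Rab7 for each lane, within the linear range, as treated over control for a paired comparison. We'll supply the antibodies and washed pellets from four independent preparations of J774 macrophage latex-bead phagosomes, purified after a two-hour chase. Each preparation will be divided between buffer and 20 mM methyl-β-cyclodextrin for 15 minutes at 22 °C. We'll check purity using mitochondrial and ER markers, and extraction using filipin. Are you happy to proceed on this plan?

It helps to compare your cyclodextrin with the amount of membrane it will meet. A phagosome around a 1 µm bead carries about ten million lipids, perhaps a few million of them cholesterol. Even at a billion phagosomes per millilitre, that is only around 5 µM cholesterol against 20 mM cyclodextrin, an excess of several thousandfold. Extraction should be extensive within 15 minutes, and filipin will confirm it. However, that much spare capacity can also remove phospholipids and disturb lipid-anchored proteins.

This matters because Rab7 is held on the membrane by two geranylgeranyl groups, and there is a real risk that the treatment changes how much stays through the washes. Rab7 also helps recruit dynein, through RILP and the cholesterol sensor ORP1L, so the two could leave together. If each fell by half, your ratio would be unchanged although every phagosome had lost half its dynein. If only Rab7 fell by half, dynein would appear to double. I can't say that either will happen, but the ratio alone could not distinguish these outcomes from the ones you hope to measure.

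The rest of the design is sound. Splitting each preparation matches maturation and starting purity, and the buffer arm accounts for dynein that dissociates simply on standing. Your mitochondrial and ER markers address the likely contaminating membranes, and working within the linear range avoids saturation. None of these establishes that Rab7 stays constant, though, and total protein would be a doubtful substitute because it too may be extracted.

The beads provide a denominator that cyclodextrin cannot remove, with essentially one per phagosome. Their light scattering is also far greater than that of the thin surrounding membrane, so turbidity gives a quick measure that should be largely indifferent to extraction.

We are happy to proceed with one change. We will measure bead content in each resuspended, washed pellet before adding sample buffer, load equal bead numbers, and report dynein per bead as treated over control for your four pairs, with Rab7 per bead alongside as a separate result.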